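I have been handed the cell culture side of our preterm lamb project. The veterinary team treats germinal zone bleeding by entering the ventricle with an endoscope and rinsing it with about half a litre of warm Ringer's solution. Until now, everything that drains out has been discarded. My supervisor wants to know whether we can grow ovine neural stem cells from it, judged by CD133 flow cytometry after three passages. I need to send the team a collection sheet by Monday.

My default would be to pellet all the drainage, but that treats volume as a guide to quality. In human preterm infants, the bloody CSF removed before rinsing gives cultures over twice as rich in CD133-positive cells as the rinse does. Perhaps shed cells gather in the standing fluid and leave with the first draw, although that explanation is untested. If lambs are similar, pooling would lower purity, and I cannot count on passaging to restore it.

So my sheet will ask for one gently drawn syringe while the irrigation line is still closed. That syringe will found the main culture, and the rinse will go into a different bottle. I will spin each at 370 × g for 10 minutes and plate them separately on Matrigel with EGF, FGF2 and LIF.

The human evidence is slim, and I do not know that it carries over to sheep. I will first verify that our antibody recognises ovine CD133, then compare the two cultures from each lamb at passage 3 before we stop saving the rinse.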